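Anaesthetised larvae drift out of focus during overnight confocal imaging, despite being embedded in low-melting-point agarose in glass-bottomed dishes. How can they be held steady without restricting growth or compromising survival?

The likeliest cause is the larva shifting as it lengthens against the agarose. Assuming these are zebrafish, mount them against the glass in 0.8 to 1% agarose, cooled to about 35°C. Let it set for 15 minutes, flood with medium, then cut it away from the tail. For embryos still elongating rapidly, 0.1% agarose inside FEP tubing or a narrow moulded well is gentler.

To rule out microscope drift, image fluorescent beads stuck to the glass alongside a larva. If both lose focus, suspect temperature. Warm the enclosure to 28°C for two hours, let the dish settle for 30 minutes and use hardware autofocus. If the whole gel slides, spread the agarose to the edges of a dry well or weigh it down with a slice anchor.

Sudden jumps suggest twitching. Use fresh, buffered tricaine at 0.016 to 0.02% in both agarose and medium, and cover the dish so evaporation doesn't concentrate it. If survival suffers, alpha-bungarotoxin immobilises without depressing the heart, though it isn't an anaesthetic and must be covered by your animal protocol.

Growth will always move the tissue a little, so add 30 to 50 µm at each end of the stack and register afterwards with Fiji's Correct 3D Drift. In the morning, compare circulation and body length with an unmounted sibling.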